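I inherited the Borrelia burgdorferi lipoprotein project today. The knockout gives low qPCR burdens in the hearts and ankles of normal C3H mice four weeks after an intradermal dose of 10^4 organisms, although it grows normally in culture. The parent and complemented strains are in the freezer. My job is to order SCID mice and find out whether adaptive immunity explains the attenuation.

My first instinct is to repeat 10^4 in SCID mice and call a match immune evasion. But that dose could let a feeble colonizer catch up in such a permissive host. Just tenfold less might expose a gap of a log or two. The evidence is sparse, so I'll check by piloting both strains at 10^3 alongside 10^4.

If they separate while the parent infects reliably, I'll confirm in fresh mice with the complemented strain. That would establish a function independent of adaptive immunity. Equality at 10^4 alone settles nothing.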